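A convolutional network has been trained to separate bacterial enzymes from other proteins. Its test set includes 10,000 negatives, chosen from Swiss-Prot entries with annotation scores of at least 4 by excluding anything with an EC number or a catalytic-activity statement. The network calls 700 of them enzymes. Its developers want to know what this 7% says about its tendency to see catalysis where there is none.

Start from how a protein becomes a negative. It qualifies when two fields are empty, which happens either because it catalyzes nothing or because its activity is unrecorded there. A high annotation score measures the amount of annotation and excludes neither route.

Let a fraction c of N negatives be enzymes. If the network flags a fraction s of these and a fraction f of true nonenzymes, it makes Ncs + N(1 − c)f positive calls. Dividing by N gives:

apparent rate = (1 − c)f + cs.

The observed 7% therefore fits c = 0 and f = 7%. It equally fits the hypothetical values c = 10%, s = 52% and f = 2%. Test recall cannot supply s, because training on similarly mislabeled proteins may have taught the network to reject them. Separating the terms requires evidence about the negatives themselves.

1. Because c concerns all negatives, collect current names, families, EC and reaction annotations, catalytic Gene Ontology (GO) terms, qualifiers and cautions for all 10,000. Recover obsolete entries through exact sequence matches to archived records.
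2. Because grades influenced by predictions would be circular, apply ordered rules blind, screening first for inhibitors, pseudoenzymes and noncatalytic subunits.
3. Because evidence varies in strength, use four grades: enzyme (explicit EC, reaction or catalytic GO annotation), likely enzyme (name, family or tentative evidence), nonenzyme (a recognized noncatalytic role without catalytic evidence) and uncertain (insufficient or conflicting evidence). Read samples to refine the rules.
4. Compute each grade's size, mean probability and fraction flagged. The enzyme grades approximate c and s, and the nonenzyme grade approximates f.
5. Because supported nonenzymes may be easy cases, give their rate with and without the uncertain group. Describe the 7% as positive calls among proteins lacking enzyme annotation.

The apparent rate exceeds f by c(s − f), so enrichment of calls in the enzyme grades suggests inflation. Its size remains an estimate, since annotations inferred from homology can share the network's mistakes.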